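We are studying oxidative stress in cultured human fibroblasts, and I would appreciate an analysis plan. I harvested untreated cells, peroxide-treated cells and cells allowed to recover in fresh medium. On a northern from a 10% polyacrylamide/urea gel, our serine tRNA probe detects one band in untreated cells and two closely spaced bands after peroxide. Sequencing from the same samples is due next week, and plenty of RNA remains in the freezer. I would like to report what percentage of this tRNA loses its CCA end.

The usual approach is to call the faster band tailless and measure its share, but a three-nucleotide difference does not guarantee that order. In starved Trypanosoma brucei, tailless threonine tRNA runs above the intact form on 8% polyacrylamide/7 M urea gels, possibly because some folding survives. That does not establish the order for your tRNA, so you need to find it experimentally.

1. Put untreated, stressed and recovered RNA in adjacent lanes and probe the tRNA body. Note which band is new and whether it recedes during recovery.
2. Give an aliquot a mild alkaline treatment to remove amino acids. If the doublet collapses, charging explains it. Reprobe for leader and trailer regions to look for a precursor.
3. Split deacylated, stressed RNA between a reaction containing CCA-adding enzyme, CTP and ATP and a mock reaction without enzyme. Run both beside untreated RNA. This is the most important step: the trimmed band is the one that moves to the mature position, whether it moves up or down. Include a tailless transcript to show that the enzyme works. If your band stays put, leave it unassigned, since a cleaved end carrying a phosphate must be dephosphorylated before it can be extended.
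4. When the reads arrive, classify their ends as complete, partial or missing, allowing for CCA being added after transcription. Look for incomplete tails rising and falling with the candidate band. Expect agreement in trend only, because library preparation favors some molecules.
5. Run matched transcripts with and without CCA on the same gel. Treat their order as supporting evidence, because they lack cellular modifications.
6. Accept the labels when the enzyme test, reads and time course agree. Then calculate 100 × trimmed / (trimmed + intact) for each biological replicate, using unsaturated, background-subtracted signals and omitting any tRNA halves.

If the evidence conflicts, report an unidentified stress-dependent band until you have resolved it.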